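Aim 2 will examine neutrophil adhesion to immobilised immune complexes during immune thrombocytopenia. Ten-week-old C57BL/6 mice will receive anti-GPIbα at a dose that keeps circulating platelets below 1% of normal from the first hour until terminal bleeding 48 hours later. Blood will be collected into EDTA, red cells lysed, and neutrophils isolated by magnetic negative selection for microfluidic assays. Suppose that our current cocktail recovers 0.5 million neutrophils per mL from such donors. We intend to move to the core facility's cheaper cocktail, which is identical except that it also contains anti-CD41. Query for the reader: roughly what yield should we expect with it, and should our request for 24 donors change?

Anti-CD41 is there to remove platelets, but the beads will also take any neutrophil with platelets stuck to it. In ordinary mouse blood that could cost a substantial share of the yield. These donors have under 1% of the normal count, so I would expect little loss, provided that few platelets really does mean little CD41 on neutrophils.

What is the best case against that? Antibody-coated platelets could bind neutrophils during the initial clearance and leave fragments that a platelet count would miss. However, that happens about two days before bleeding, and circulating mouse neutrophils turn over in roughly half a day or less. Most cells I collect will have entered the blood after the platelets disappeared, and anything ingested is hidden from the beads. Megakaryocytes could keep supplying CD41-bearing vesicles, but I have no reason to expect a coating heavy enough to capture many neutrophils. Nor would I expect much endogenous CD41, which is mainly a feature of early progenitors and the megakaryocyte lineage.

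Could the remaining platelets attach in the tube? Up to about ten million per mL could still outnumber the neutrophils, but encounters will be at least a hundredfold rarer than normal, and EDTA suppresses selectin and integrin binding at collection. So few platelets are also unlikely to exhaust the beads.

Finally, the 0.5 million baseline already comes from depleted donors, so it includes any effect of the treatment on neutrophil counts, along with lysis and handling losses. The other antibodies are unchanged, which leaves me no further correction to apply.

I expect roughly 0.5 million neutrophils per mL, essentially the same as now. I am fairly confident, because sustained platelet depletion removes the main route by which anti-CD41 would capture neutrophils. We should move to the cheaper cocktail and keep the request at 24 donors.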